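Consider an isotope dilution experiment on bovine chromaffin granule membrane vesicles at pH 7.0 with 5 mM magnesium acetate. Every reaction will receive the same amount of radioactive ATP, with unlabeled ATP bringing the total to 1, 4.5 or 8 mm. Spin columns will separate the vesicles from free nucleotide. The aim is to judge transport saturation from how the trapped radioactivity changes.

Raise KCl along with the unlabeled ATP, using about 5, 12.5 and 20 mM for totals of 1, 4.5 and 8 mM.

To see why, write the net trapped radioactivity as R = k × v/A, where v is the uptake rate, A is total ATP, and k is constant for equal tracer, time and protein. Thus R × A measures relative uptake. Reading it as a saturation curve assumes that chloride is equally favorable in every tube. Yet unlabeled ATP raises total ATP, and the chloride optimum climbs almost linearly with that total. In a single buffer, the counts reflect this movement as well as competition with the tracer. Using excess chloride fails too, because transport all but stops above roughly 50 mM despite a largely preserved potential signal.

Balance the three mixtures with 15, 7.5 and 0 mM potassium acetate. Supply 0.5 mM creatine phosphate and 10 units of creatine kinase per 0.5 ml, and exclude the inhibitors phosphoenolpyruvate, sulfate and phosphate. Subtract column eluates from matched 1 µM concanamycin B blanks, then plot R × A against A.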